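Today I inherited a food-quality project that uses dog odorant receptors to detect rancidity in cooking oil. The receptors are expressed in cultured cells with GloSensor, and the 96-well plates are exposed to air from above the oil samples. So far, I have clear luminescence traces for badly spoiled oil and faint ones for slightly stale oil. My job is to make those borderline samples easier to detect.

Most people would first pull off medium, hoping that greasy volatiles would reach the cells sooner and be diluted less. That reasoning assumes that the cells and reporter are unaffected. A shallow layer may dry out, stress the cells osmotically or supply too little substrate. Whatever the cause, going from 50 to 20 µL could cost me around two-thirds of an already faint peak.

I will therefore start all samples and controls at 50 µL, carefully matched so that a pipetting difference cannot pass for rancidity.

There is little evidence on how well this carries over to our receptors and delivery system, so I will try 20 to 70 µL in 10 µL steps on three independent occasions. For each volume, I will subtract its own unstimulated trace and express the peak as a percentage of the corrected 50 µL peak. Fold changes alone could flatter dim wells. Parallel wells will receive forskolin directly, at one final concentration. If those also fade at low volume, I will suspect the cells or reporter.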